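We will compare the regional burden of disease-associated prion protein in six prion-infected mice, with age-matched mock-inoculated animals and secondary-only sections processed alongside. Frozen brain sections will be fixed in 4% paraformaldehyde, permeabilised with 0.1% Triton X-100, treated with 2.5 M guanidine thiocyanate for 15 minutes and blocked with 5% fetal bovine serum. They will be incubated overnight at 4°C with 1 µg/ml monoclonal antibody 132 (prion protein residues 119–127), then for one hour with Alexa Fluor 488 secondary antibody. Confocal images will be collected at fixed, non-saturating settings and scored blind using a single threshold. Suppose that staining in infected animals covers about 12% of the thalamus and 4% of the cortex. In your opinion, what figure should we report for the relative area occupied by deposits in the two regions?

Antibody 132 recognises a sequence present in both normal and disease-associated prion protein, and this protocol has no protease step to remove the normal form. The question is therefore whether normal protein could contribute enough stained area to distort the regional comparison.

That is unlikely under these conditions. Guanidine thiocyanate exposes the epitope within aggregates, where densely packed copies favour two-armed antibody binding and give bright deposits. Dispersed normal protein gives a much weaker signal. The age-matched mock-inoculated sections receive the same treatment and show that background directly in each region, while secondary-only sections cover autofluorescence and nonspecific secondary binding. A single threshold set above those controls should therefore select disease-associated deposits.

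The remaining design suits an area comparison. Both regions come from the same animals and share the staining procedure, acquisition settings and blind scoring. The absolute percentages will depend somewhat on the threshold, so it should be stated, but there is no evident reason to apply a correction to either region.

I would report that deposits occupy about three times as large a fraction of the thalamus as of the cortex, 12% versus 4%, a difference of about eight percentage points. Calculate the ratio within each mouse and give the geometric mean with its confidence interval, using the six animals as the replicates. Label the result as a roughly 3:1 ratio of immunoreactive area fractions, with the mock values shown alongside.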